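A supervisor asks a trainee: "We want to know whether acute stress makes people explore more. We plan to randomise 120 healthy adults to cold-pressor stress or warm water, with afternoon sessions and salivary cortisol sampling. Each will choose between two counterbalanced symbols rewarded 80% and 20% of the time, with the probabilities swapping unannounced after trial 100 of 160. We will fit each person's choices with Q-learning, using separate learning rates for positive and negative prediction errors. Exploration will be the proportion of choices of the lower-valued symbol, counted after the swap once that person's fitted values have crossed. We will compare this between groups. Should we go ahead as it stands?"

The comparison needs stress to be the only systematic difference between groups, and the score to reflect exploration. The first requirement is well covered. Randomisation handles baseline differences, counterbalancing handles symbol preference, afternoon testing limits circadian variation, and cortisol shows whether the manipulation worked. Sixty people per group gives about 80% power for a difference of half a standard deviation, which is reasonable.

The score is more troublesome. Slower learning after the swap could masquerade as exploration, although waiting for each person's fitted values to cross largely addresses that. However, the crossing shows only that the model now favours the other symbol. Consider someone who registers the losses but keeps choosing the old favourite out of habit. After 100 trials that habit may be strong, and once the values cross, every repetition counts as exploration. Acute stress can plausibly promote just this kind of responding, so a clear increase in the score could mean that stressed people explore less.

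Separate learning rates do not remove the problem. With no term for choice repetition, the model must absorb perseveration as decision noise or as weak learning from negative errors. The first inflates the score, while the second delays or prevents the crossing, changing which trials and participants are counted. Neither bias averages out if stress causes it.

Adding a repetition term would help, but the task would still provide little evidence to separate exploration from lapses. With two symbols and a single reversal, there are at most 60 scored trials, and choosing the worse symbol looks much the same whether it reflects curiosity or inattention.

The study should not go ahead as it stands, because there is a substantial risk of reporting perseveration as exploration. Keep the stress protocol, but use a task that varies the usefulness of information independently of reward, such as short versus long choice horizons after forced sampling. Before recruiting, confirm by simulation that the analysis distinguishes increased exploration from increased repetition.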